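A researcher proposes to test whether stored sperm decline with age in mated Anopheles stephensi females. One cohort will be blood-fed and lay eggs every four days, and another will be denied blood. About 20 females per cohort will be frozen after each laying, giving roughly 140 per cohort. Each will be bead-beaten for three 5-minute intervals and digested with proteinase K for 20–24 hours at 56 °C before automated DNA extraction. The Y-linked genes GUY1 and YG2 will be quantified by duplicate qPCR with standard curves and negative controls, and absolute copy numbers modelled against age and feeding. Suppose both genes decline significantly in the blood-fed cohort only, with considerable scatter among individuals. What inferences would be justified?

Routine DNA extraction was developed for ordinary soft tissues and relies on accessible cells, digestible chromatin and a reasonably consistent yield. Stored sperm meet these conditions less well, because they lie inside a cuticular spermatheca and have tightly packed nuclei. A brief, gentle lysis could leave many behind. Here, however, fifteen minutes of bead-beating and nearly a day of proteinase K should open the capsule and release much of the DNA. Any resistant fraction would lower the absolute counts, but would create this pattern only if it grew with age specifically in blood-fed females. The blood-denied cohort argues against an effect of storage time itself.

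Unnormalized copy numbers also assume comparable recovery and amplification between tubes. Variable recovery probably contributes to the scatter, along with real differences in insemination, but random variation across roughly 140 females per cohort tends to obscure a trend. Agreement between GUY1 and YG2 does not exclude a recovery problem, since they share an extract, but that problem would have to be systematic. An apparent halving, for example, would require recovery to halve progressively in one cohort alone.

Blood is the plausible cause of such a difference, because haem inhibits PCR and developing eggs add material to the extraction. Yet these females are collected after laying, when the meal is largely digested and the eggs are gone, and at the same stage in every cycle. Any residue should mainly produce a constant offset between cohorts. An autosomal target measured in the same extracts would be a simple confirmation.

The justified inference is that stored sperm, measured through their Y-bearing half, decline over successive cycles of feeding and laying, most plausibly through use, with no detectable decline from age alone. The difference between cohorts should rest on the age-by-feeding interaction, since significance in only one does not establish it. The data describe an average trend, and do not establish exact sperm counts, viability, or the separate effects of blood feeding and oviposition.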